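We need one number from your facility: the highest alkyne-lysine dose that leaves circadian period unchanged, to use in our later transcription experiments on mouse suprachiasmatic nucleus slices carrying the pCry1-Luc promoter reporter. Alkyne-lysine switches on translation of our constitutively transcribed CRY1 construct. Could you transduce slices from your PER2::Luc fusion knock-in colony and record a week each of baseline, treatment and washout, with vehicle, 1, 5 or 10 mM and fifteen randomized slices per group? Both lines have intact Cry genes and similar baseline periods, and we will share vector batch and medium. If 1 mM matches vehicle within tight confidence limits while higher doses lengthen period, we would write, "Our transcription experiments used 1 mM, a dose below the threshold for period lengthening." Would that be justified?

The proposed sentence requires both that 1 mM has no meaningful effect in the tested slices and that this result transfers to the pCry1-Luc slices.

The design handles the first requirement well. Fifteen randomized slices per group, each with its own baseline, should give a precise estimate, and tight confidence limits can exclude a meaningful change. Vehicle accounts for drift, washout tests reversibility, and lengthening at higher doses would show that the assay responds.

For transfer, shared vector and medium remove two sources of variation, and intact Cry genes mean that both lines receive extra CRY1 on top of an endogenous supply. The remaining stated difference is the reporter. The pCry1-Luc transgene makes free luciferase from a promoter, leaving the clock proteins unaltered. The PER2::Luc knock-in instead replaces native PER2 with a fusion protein that operates inside the clock.

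That matters because PER2 binds CRY1 directly, and the two influence each other's stability, nuclear entry and repressive activity. The effect of a small addition of CRY1 therefore depends on the amount and behaviour of PER2. If the attached luciferase changes its turnover or interactions, the dose at which period begins to lengthen could shift in either direction.

Similar baseline periods do not exclude this, since two feedback loops can run at the same speed yet differ in sensitivity to a perturbation. Nor does the dose series guarantee a safety margin. The threshold in PER2::Luc slices could lie just above 1 mM, so even a modest shift could make that dose active in pCry1-Luc slices. Such a difference is an unmeasured risk, but it bears directly on the one number requested, and more PER2::Luc slices cannot resolve it.

The sentence would therefore not be justified by the proposed experiment. Since pCry1-Luc itself reports period, the same baseline, treatment and washout series should be run in transduced pCry1-Luc slices instead. The dose to use and report is the highest one tested that matches vehicle within tight limits in that line.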